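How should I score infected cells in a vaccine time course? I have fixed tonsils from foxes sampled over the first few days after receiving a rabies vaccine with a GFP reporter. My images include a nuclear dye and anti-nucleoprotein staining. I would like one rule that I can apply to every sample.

Most people count green or double-positive cells, but both rules shortchange the later samples. Although the labels match on day 1, nucleoprotein builds up from day 2 and some brightly stained cells lack GFP. You could mistake that for clearance.

Use nucleoprotein both to find foci and to call cells infected, setting the cytoplasmic threshold with unvaccinated and secondary-only controls. Divide by the full volume searched, and log GFP as an extra attribute. The evidence is thin, so check what proportion of your infected cells lacks green on each day.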